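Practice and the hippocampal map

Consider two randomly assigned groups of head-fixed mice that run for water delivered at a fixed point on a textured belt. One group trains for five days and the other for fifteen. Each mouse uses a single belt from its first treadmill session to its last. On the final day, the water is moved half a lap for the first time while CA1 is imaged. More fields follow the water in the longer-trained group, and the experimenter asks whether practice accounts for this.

Compare the groups directly. For each mouse, calculate the fractions of reliable fields that stayed, followed the water or did neither, and test the group difference with mice as replicates.

Extra controls become necessary when one condition is a second environment, where CA1 may turn mostly goal-referenced and remain so after matched training. Evidence for that is thin and laboratories disagree, so anyone adding a belt should check by retesting it after equal practice. These mice only ever knew one belt. Environment order cannot contribute, and the difference can be attributed to training.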